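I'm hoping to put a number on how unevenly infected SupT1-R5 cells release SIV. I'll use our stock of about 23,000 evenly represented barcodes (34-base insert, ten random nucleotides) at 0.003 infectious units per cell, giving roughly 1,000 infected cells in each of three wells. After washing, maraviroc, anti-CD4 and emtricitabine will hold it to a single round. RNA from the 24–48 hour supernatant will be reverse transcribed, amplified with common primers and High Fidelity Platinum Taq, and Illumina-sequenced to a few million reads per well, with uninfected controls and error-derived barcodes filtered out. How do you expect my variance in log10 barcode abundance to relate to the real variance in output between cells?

Let's start with what a read represents: barcoded RNA in the supernatant, multiplied by its recovery and amplification. If every cell released the same amount, we would see about 1,000 barcodes clustered around a few thousand reads each. What could broaden that cluster?

PCR could favour some templates, but ours share primers and length and differ at only ten bases. Even a generous 1.5-fold SD in amplification adds just 0.03 to the log10 variance. If cells vary with an SD of roughly 0.5 to 1 log, as is plausible, their variance is 0.25 to 1. To rival that, nearly identical templates would need to amplify threefold to tenfold differently as a matter of course, which is unlikely.

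Two cells could also share a barcode. With 1,000 infections among 23,000 barcodes, only about 2% of observed barcodes will be shared, which changes little.

Finally, leftover inoculum carries genuine barcodes that uninfected controls cannot reveal. Enough retained singletons would inflate a log variance, but the small inoculum, washing and a medium change at 24 hours all work against this. We would recognise it as a pile of barcodes near the single-molecule floor, pushing the total well beyond 1,000. A well given emtricitabine before infection would define that floor.

We should therefore expect the measured variance to approximate the real variance, with a small technical addition. It describes viral RNA release over 24–48 hours among detectably producing cells, since silent cells contribute no barcode.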